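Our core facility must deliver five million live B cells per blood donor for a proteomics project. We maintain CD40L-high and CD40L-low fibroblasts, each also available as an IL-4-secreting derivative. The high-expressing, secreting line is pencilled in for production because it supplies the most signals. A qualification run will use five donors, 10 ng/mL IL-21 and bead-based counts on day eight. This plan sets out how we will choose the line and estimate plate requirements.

The primary contrast will be secreting versus non-secreting feeders, and production will default to a non-secreting line. IL-4 can impair IL-21-driven cultures even at 1 ng/mL, and a continuous supply from feeders may cost about half the harvest. High CD40L compounds the harm, so qualifying only the pencilled-in line could lock in the worst option.

1. Run all four lines at 1,000 and 4,000 feeders per 1,000 B cells, with replicate wells placed at random for every donor.
2. Code secretion as A and CD40L level as B, using −1 for absent or low and +1 for present or high.
3. Model log live count and viability as b0 + b1·A + b2·B + b12·A·B, adding donor, density and any supported density interactions.
4. Report the effect of higher CD40L, 2(b2 + b12·A), at both values of A. Expression labels are relative, so our clones may rank differently than expected.
5. Confirm the winner in additional donors before budgeting plates.

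IL-4 will be reserved for IgE requests, which should start on densely seeded CD40L-low feeders for stronger early growth.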